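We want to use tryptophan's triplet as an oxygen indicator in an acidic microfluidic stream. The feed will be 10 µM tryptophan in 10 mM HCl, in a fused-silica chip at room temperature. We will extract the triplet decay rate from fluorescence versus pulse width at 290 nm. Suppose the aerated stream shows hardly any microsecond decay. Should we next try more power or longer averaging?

Both assume that a flat curve means a weak signal. But your indicator has two interconverting forms, one brighter than the other, and flatness can also mean cancellation. When light enriches a bright form as quickly as it fills a dark one, more power may strengthen both effects, and averaging only measures their sum more precisely.

Your feed is unbuffered and near pH 2, where tryptophan fluorescence climbs over roughly 0.5–10 µs, probably through slow, light-driven loss of a proton. The aerated triplet relaxes at 1–3 µs, underneath that climb. You might discard a usable indicator, or convert a distorted rate into a false oxygen concentration.

I would change the feed first. Add HEPES to 40 mM (0.953 g per 100 mL) and titrate back to pH 2, which will take extra HCl. Despite being well outside its customary range, it suppresses the climb, apparently by making proton exchange too quick to interfere. At your highest power, check that the curves converge as HEPES goes from 0 to 40 mM. Then calibrate with aerated and deoxygenated portions of that same feed.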